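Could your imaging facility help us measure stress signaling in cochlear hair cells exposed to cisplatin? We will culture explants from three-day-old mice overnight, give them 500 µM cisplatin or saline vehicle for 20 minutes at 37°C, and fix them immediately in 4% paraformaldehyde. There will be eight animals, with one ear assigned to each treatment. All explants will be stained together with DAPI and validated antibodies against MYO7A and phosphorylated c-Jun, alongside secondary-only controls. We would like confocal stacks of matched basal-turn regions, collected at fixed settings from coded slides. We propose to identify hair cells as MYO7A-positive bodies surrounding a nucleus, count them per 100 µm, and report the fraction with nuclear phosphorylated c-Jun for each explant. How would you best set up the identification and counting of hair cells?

Your denominator depends on MYO7A marking hair cells equally well in both groups. Cisplatin can eventually shrink these cells, degrade their proteins and cause their expulsion from the epithelium, which would remove the most stressed cells from the count. However, that damage generally develops over hours to days. Although 500 µM is a high dose, twenty minutes followed by immediate fixation leaves very little time for an abundant cytoplasmic protein to disappear. Phosphorylation can change within minutes, so your readout can move while the identifying marker stays put. I see no need for a second hair cell marker.

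Dissection can also destroy hair cells, particularly at the base, and can activate c-Jun. The overnight culture allows some recovery, and pairing ears with matched regions keeps the remaining injury from systematically favoring either treatment. Your counts will provide a check, since an intact stretch should hold roughly twelve inner and forty outer hair cells per 100 µm. A large shortfall at this time would make me suspect handling first.

The more immediate source of error is the supporting cells, whose nuclei lie just beneath and between the hair cells and can also contain phosphorylated c-Jun. A flattened projection could credit their signal to a hair cell. Your requirement that MYO7A surround the nucleus solves this, provided we apply it within the stack. Nuclei are about 6 to 8 µm across, so steps of 1 µm will sample each several times.

I would therefore use your definition as proposed. We would mark each cell once in three dimensions using only MYO7A and DAPI, measure length along the row of inner hair cells, and tally inner and outer cells separately. We would then reveal the phosphorylated c-Jun channel and apply one nuclear threshold to all coded slides, giving eight paired comparisons. I am confident in this way of counting, though less sure that c-Jun will have responded so early, and a negative result would speak only for those twenty minutes.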